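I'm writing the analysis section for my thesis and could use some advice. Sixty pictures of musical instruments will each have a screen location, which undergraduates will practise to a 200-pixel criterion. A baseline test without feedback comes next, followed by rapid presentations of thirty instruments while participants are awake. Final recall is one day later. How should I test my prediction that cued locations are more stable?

The standard analysis subtracts baseline distance to the target from final distance to the target, but this throws away direction. A violin placed 150 pixels off could shift 80 pixels sideways and end up 170 off, so only 20 pixels of change would count. Your participants will also favour their own slightly mistaken positions, with some three quarters of final responses nearer the baseline response than the target. Cueing could hold those responses in place while your score showed little.

Write the section this way:

1. State that wild baseline guesses will be excluded, and that cued and uncued instruments will be matched on baseline error.
2. Define the primary outcome as drift, the straight-line distance from a participant's baseline placement to their final placement of the same instrument.
3. Define accuracy as the final placement's distance from the target, and report it too, because an unchanged memory may still be inaccurate.

Test your prediction with a paired comparison of participants' mean drift for cued and uncued instruments.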